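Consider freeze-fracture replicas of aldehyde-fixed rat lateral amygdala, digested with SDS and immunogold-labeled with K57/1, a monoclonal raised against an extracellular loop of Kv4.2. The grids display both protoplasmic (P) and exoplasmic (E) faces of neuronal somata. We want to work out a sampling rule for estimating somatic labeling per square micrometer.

Most people would photograph only E-faces. Fracturing separates the leaflets, leaving extracellular epitopes accessible beneath E-face replicas and cytoplasmic ones beneath P-face replicas. But gold records binding after processing, which the immunogen only predicts. K57/1 labels P-faces in such tissue, so E-face sampling could miss essentially everything.

It follows that the face must be measured, especially as this unexplained reversal rests on little evidence. For each face, calculate specific density = wild-type particles/area − knockout particles/area, using identically processed mice if necessary. Sample the face whose signal is knockout-sensitive, checking its distribution against a C-terminal antibody.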